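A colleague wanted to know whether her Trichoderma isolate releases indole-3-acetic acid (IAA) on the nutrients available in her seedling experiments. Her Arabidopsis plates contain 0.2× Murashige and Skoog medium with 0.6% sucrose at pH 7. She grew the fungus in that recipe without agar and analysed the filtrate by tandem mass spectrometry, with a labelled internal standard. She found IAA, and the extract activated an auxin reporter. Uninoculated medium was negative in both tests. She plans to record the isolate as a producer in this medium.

Her flasks and her seedling plates share one recipe. Production claims go wrong when they are carried over from rich broth, because a known producer may yield no detectable IAA in dilute plant medium, even with tryptophan. She measured in the plant medium itself, so that concern does not arise. Mass spectrometry also distinguishes IAA from metabolites that would travel with it on a thin-layer plate, and her extract is active. She should record the result as planned: this isolate releases IAA in the liquid form of her seedling medium.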